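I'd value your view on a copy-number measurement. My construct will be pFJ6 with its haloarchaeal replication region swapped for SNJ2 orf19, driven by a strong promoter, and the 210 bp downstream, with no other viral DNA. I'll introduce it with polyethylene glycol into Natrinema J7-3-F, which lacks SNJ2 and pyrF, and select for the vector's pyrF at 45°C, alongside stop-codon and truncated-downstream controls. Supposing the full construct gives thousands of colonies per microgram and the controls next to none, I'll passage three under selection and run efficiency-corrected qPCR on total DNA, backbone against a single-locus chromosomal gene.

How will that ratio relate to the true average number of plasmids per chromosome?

The qPCR counts backbone wherever it sits, so my first thought is whether these colonies could be integrants. That would need recombination into the chromosome at thousands of events per microgram. But the host has no SNJ2 to recombine with, pyrF is deleted, and you haven't included the viral integrase. More decisively, the controls carry essentially the same DNA and would have the same opportunity to integrate, yet they give almost nothing. Colonies that need both intact ORF19 and its downstream sequence point to autonomous replication, so I'm comfortable setting integration aside.

Then there's the measurement itself. Total DNA keeps plasmid and chromosome in the same extraction, efficiency correction handles the difference between the primer pairs, and selection keeps plasmid-free cells scarce. Haloarchaea usually carry several chromosomes per cell, but your denominator counts each of those, which is just what you want for a per-chromosome figure.

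So the ratio should approximate the true average number of plasmids per chromosome under those growth conditions, within ordinary qPCR error.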